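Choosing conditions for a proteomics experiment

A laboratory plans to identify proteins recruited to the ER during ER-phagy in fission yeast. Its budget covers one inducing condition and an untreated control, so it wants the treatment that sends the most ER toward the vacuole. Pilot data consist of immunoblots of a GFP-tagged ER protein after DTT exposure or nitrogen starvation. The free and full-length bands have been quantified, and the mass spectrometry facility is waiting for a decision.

A choice made from these bands could commit the budget to the weaker inducer. Free GFP appears only after vacuolar proteolysis, which DTT can inhibit. Lower cleavage under DTT therefore leaves the order unresolved.

The decision should rest on capture and delivery. Compare untreated, 10 mM DTT and nitrogen-free cultures at a common time, initially 12 hours. For capture, fix fusion-defective fsc1Δ cells with 1% glutaraldehyde and 4% potassium permanganate and examine thin sections by electron microscopy. Record the number of autophagosomes containing a membrane ring per cell, sampling more than 50 cells per condition by a fixed rule. For delivery, image fusion-competent cells with a vacuole lumen marker and find the increase over untreated cells in background-corrected vacuolar GFP / whole-cell GFP.

Select the condition that leads on both. Agreement matters because ring identity is inferred and the fluorescence ratio is unvalidated and pH-sensitive. Evidence for reversed rankings is limited, so test the dose and time intended for proteomics. In budding yeast, use delivery alone, since DTT-induced ER uptake needs no autophagosomes.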